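Dear student,

Repeats cannot reveal an error that they all share. Ecologists infer how plankton feed by matching their RNA to a reference database. A seasonal change of diet can vanish with another database, probably because gaps in the reference look like silent genes. Resampling the reads gives no warning.

Similarly, modellers who rank force fields, their rules for atomic interactions, by rerunning one protein get flattering error bars, since another protein may reverse the order. Both have repeated everything except an influential choice. Now to your plan.

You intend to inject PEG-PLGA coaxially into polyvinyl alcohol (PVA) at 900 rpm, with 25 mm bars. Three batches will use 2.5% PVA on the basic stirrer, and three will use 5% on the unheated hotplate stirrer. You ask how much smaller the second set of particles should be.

Each triplicate stays on one machine, which is your equivalent of the single database or protein. Doubling PVA might trim diameter by a tenth, but stirrer models at identical settings can differ by about a third, probably because they deliver different agitation. The evidence is thin and cannot tell us which of yours makes larger particles. Your shrinkage could be exaggerated, erased or reversed.

So count the stirrer as an experimental factor, however well the dials or replicates agree, and even if a speed calculation makes an effect seem implausible. Make all six batches on one stirrer, with the same vessel, bar and needle, and measure at least 200 particles per formulation.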